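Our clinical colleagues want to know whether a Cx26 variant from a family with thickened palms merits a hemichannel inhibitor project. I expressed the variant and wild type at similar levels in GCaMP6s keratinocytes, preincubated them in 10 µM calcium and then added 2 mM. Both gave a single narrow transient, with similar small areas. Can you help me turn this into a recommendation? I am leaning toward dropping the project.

Ordinarily one reads similar areas as similar activity, but that fails if the assay has lost its main signal. Severe calcium deprivation can remove keratinocytes' large, late wave, leaving a transient that discriminates poorly. Postpone the decision and repeat with 15 minutes at 60 µM before the 2 mM addition. Test neighboring concentrations too, as evidence for the cutoff is sparse. Use the condition where wild type shows a wave at 2–3 minutes and the clearest inhibition by 100 µM flufenamic acid. Only then compare ten-minute, ionomycin-normalized areas to judge whether the variant is overactive.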